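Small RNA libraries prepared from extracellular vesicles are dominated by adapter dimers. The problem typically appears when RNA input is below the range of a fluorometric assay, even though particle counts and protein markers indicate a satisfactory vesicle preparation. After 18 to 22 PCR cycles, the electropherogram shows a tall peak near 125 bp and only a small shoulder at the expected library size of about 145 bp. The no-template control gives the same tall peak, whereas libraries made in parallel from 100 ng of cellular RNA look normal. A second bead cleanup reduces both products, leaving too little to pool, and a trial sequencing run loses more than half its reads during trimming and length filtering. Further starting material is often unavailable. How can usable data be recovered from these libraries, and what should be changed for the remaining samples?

Pool the existing libraries and size-select them on a gel. The matching no-template peak indicates adapter dimer, which dominates when RNA is scarce, and beads cannot cleanly resolve a 20 bp difference.

Combine indexed libraries according to their 145 bp content, since pooling reduces losses. Run them on 6% native TBE polyacrylamide beside a cellular library as a size guide, leaving an empty lane between. Excise approximately 140 to 160 bp, elute overnight and precipitate with glycogen. Automated gel selection also works. If yield is insufficient, reamplify for four to six cycles with the outer P5 and P7 primers. Should purification be impractical, sequence deeper, provided the trial's surviving reads map to plausible small RNAs. Neither approach restores lost complexity.

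For the remaining samples, concentrate the entire RNA eluate into the reaction and dilute both adapters, testing 1:4 and 1:10 within the kit's guidance. Optimise on cellular RNA diluted to about 0.1 to 1 ng, sparing the vesicle samples. If dimers persist, switch to a kit with dimer suppression and unique molecular identifiers, such as QIAseq miRNA, keeping compared samples on the same chemistry.

Sequence an extraction blank too, because reagent contaminants matter at this input. A qPCR for an abundant miRNA such as miR-16 is a better guide to input than particle counts.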